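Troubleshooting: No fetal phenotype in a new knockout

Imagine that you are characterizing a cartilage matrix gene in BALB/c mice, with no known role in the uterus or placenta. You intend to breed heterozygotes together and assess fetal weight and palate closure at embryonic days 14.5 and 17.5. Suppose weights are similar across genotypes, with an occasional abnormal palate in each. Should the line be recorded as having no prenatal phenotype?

**Action:** Add wild-type × wild-type litters at both ages before recording that verdict.

1. Breed them concurrently with fresh intercrosses, using parents from the same colony and of comparable age and parity. Poor matching can manufacture a difference.
2. Weigh and score four distinct groups: the three intercross genotypes and the offspring of wild-type pairs.
3. Taking one age at a time, compare the crosses as well as the siblings.

**Reason:** Equal weights within a litter cannot exclude a deficit throughout it, and defects in wild-type siblings are easily dismissed as background. In a C57BL/6J Dio3 line, intercross fetuses of all genotypes are small around day 14.5, and some wild types have palate and heart defects that offspring of wild-type parents lack. How far this carries to other genes or strains remains open, and having no placental role is no guarantee of exemption. Use this design as your first test.

**Decision:** If all four groups agree, record no detectable phenotype. If the wild-type groups differ, repeat with narrow mating windows and the heterozygotes' wild-type siblings as control parents, and present both baselines if litter means still differ.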